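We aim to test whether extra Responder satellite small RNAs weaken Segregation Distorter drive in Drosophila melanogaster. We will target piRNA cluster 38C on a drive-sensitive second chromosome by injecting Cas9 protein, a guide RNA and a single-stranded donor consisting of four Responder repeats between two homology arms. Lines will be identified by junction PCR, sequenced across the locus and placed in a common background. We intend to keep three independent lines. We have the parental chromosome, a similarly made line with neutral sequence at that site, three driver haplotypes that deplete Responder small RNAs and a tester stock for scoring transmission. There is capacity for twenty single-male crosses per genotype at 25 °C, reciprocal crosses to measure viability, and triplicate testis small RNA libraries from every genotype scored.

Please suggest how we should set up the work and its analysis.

The design depends on the insert supplying small RNAs where drive happens. Putting a sequence into a piRNA cluster to generate piRNAs is largely an ovarian strategy, and it requires the cluster to be active in the tissue concerned. As far as I know, 38C is also active in the male germline, so the site looks reasonable. The drivers might deplete insert-derived RNAs along with native ones, but libraries from every scored genotype will reveal that.

Repeat collapse during repair is covered by sequencing, disruption of 38C by the neutral insertion, and unequal survival by the reciprocal crosses, since drive does not operate in females. Four additional repeats are also unlikely to sensitize a chromosome that already carries hundreds.

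The remaining risk lies in treating a common background as proof of equivalent chromosomes. That serves for ordinary genes, but here sensitivity depends on the size of the native Responder array, which could change or be exchanged while lines are established. Tight linkage to 38C makes exchange uncommon, however, and the same accident is improbable in three independent lines. Agreement among them should be adequate protection.

I would proceed as designed. Cross the three insertion lines, the neutral line and the parental chromosome to each driver in the same direction, giving fifteen genotypes, 300 single-male crosses and 45 libraries. Use young males of matched age at 25 °C. Analyze viability-corrected driver transmission with a beta-binomial model, treating the male as the unit and insertion versus neutral as the main contrast, and show each line and driver separately. Normalize Responder reads to miRNAs. More Responder RNA with consistently weaker drive would support the hypothesis. More RNA with unchanged drive would argue against protection at that dose, although whole testes cannot show that it reached the critical stage. If RNA levels do not rise in driver males, the hypothesis remains untested.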